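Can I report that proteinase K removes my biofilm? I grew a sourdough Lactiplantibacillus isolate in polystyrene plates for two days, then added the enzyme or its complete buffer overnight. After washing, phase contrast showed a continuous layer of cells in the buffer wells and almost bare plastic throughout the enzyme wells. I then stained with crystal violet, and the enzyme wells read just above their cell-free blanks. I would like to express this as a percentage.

Best answer: Yes. Extra care is needed when protease or periodate leaves cells attached, because staining can then rise, possibly through a loosened layer taking up more dye. The scaffold in such cases may be DNA, even in two-day lactic acid bacterial biofilms, and DNase can lower staining despite salty spent medium. Your microscope shows almost bare plastic, however, so no such layer remains. Subtract each blank, calculate 100 × (1 − treated/control), and report that percentage reduction in staining, with your images as evidence of removal.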